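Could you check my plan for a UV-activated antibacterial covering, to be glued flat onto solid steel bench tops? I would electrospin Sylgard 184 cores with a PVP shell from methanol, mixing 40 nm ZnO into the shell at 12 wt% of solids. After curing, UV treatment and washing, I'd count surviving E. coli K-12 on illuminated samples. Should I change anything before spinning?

Your recipe suits the job. Mixing ZnO into the shell causes trouble when a mat has to breathe, because it comes out almost airtight after curing, UV and washing. Yours will be glued to solid steel, so no air needs to cross it. Much of the ZnO will rinse out, which makes fully washed samples the right ones for your bacterial counts, as you have planned. Include particle-free coverings under the same lamp to show what the light does alone, and go ahead with ZnO in the shell.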